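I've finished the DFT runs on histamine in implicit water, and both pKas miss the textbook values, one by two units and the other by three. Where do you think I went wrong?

You may have done nothing wrong. Errors of two or three units are common for direct pKas in implicit water, where each unit is only 1.36 kcal/mol. I would check these in order:

1. Continuum solvation is the likeliest cause, because it misses specific hydrogen bonds to the ions, especially the dication. Run 4-methylimidazole (pKa about 7.5) and ethylamine (about 10.7) identically, then subtract each one's error from the corresponding histamine value. This is also the quickest test, since similar misses point to a systematic error.
2. You may have missed a conformer or tautomer. Optimize folded and extended forms in solvent, including both ring tautomers of the neutral and monocation, and combine their free energies by Boltzmann summation. The monocation should be protonated on the side chain, as the pKa near 6.0 belongs to the ring and that near 9.8 to the amine.
3. The bookkeeping may be off, particularly if both errors have the same sign. The usual aqueous proton free energy is -270.3 kcal/mol, including the 1.89 kcal/mol standard-state correction. Omitting that correction lowers both pKas by 1.39.

If the errors persist, try SMD with one to three explicit waters per site, keeping the number equal in acid and base, or calibrate against several related diamines. Agreement within one unit is a good result.

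If you need uncalibrated values, Gaussian's D-PCM with UAKS radii and compensation for charge escaping the cavity (G03Defaults, ICOMP=4) is another option, with water and hydronium computed identically as the reference. It can help for amino acids but may not for histamine, so test it on the two analogues first.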